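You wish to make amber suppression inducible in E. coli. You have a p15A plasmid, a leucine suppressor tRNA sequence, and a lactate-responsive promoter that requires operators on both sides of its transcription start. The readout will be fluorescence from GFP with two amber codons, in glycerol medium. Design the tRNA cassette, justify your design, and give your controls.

Model answer: One regulatory element falls inside the transcribed region, and so becomes part of the product. An RNA that works through its shape and ends may be inactivated by such an addition, and removal by the host cannot be assumed.

Simply joining these parts would put operator RNA on the suppressor's 5′ end. Although RNase P removes natural leaders, this fusion is inactive, for reasons not established. GFP would stay near background even with lactate, falsely suggesting a dead promoter.

The transcript should therefore cut itself. I would use, in order, the promoter with both operators, a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator. The ribozyme's 5′ arm pairs with the tRNA's opening bases, placing cleavage directly before nucleotide one. This recovers suppression, which has not been shown for a native leader. With and without lactate, I would also run a constitutive suppressor to verify the reporter, a ribozyme-free cassette to measure rescue, and a dead ribozyme to test whether rescue needs cleavage.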